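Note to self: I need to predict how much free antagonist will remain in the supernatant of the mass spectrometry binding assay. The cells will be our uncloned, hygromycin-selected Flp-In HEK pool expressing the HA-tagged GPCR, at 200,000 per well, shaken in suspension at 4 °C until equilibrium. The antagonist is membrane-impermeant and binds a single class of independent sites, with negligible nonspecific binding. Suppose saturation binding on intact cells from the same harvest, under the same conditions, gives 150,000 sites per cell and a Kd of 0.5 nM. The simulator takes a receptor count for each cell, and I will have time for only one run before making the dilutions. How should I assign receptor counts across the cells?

Each well holds 200,000 cells averaging 150,000 sites, which gives 30 billion sites, or about 50 femtomoles. In an illustrative 100 µL, that is 0.5 nM receptor, equal to the Kd. Depletion will therefore matter, and the calculation must conserve total antagonist.

The pool is uncloned, so expression may vary and some cells may be silent despite the shared integration site. That makes a broad distribution tempting. However, every cell in a shaken suspension sees the same free concentration, and independent sites with one Kd all reach the same fractional occupancy. A cell with ten times as many receptors binds ten times as much, and a cell with none binds nothing. Total binding depends only on the sum of the sites, however they are distributed.

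Very high expressers could equilibrate more slowly through local rebinding, but the incubation runs to equilibrium. Intracellular receptors are inaccessible to this antagonist and were equally inaccessible in the intact-cell saturation measurement. Trafficking should be minimal at 4 °C, nonspecific binding is negligible, and using the same harvest removes expression drift. The measured average already includes silent cells, so discounting for them would count them twice.

Changing the dose does not make the distribution matter either. At trace antagonist in 100 µL, about half remains free. At 0.5 nM total, about 0.31 nM remains free, and at very high doses binding levels off at 50 femtomoles, leaving nearly everything in solution. A much smaller volume deepens depletion and a much larger one makes it negligible, but both act only through the total receptor concentration. Drawing random counts would merely risk shifting the mean in my single run.

I will assign exactly 150,000 receptors to every cell and run the simulator with 200,000 cells, a Kd of 0.5 nM and the actual well volume. Before making the dilutions, I will compare one output with the quadratic binding equation to catch any unit error. Under the stated conditions, I am very sure that uniform counts predict the same free concentration as the true distribution would.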